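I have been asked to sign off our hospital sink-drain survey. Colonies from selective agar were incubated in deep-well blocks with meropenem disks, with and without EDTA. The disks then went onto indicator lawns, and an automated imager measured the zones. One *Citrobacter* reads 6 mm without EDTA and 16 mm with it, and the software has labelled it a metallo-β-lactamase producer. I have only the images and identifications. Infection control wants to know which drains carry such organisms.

This isolate has no MIC, and growth on selective agar does not prove resistance. Each well holds hundreds of times the cell density of an MIC test, enough for a weak chromosomal serine enzyme, such as SED-1 in *C. sedlakii*, to exhaust the disk. EDTA with meropenem might then restore the zone by suppressing the cells. The imager cannot distinguish that from enzyme inhibition. Evidence for this mechanism is thin, so I need direct checks.

I will mark the result "carbapenemase and class unconfirmed," keep the sink precautions, and request carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with a metallo-β-lactamase gene would confirm the label.

Susceptibility with negative PCR would not clear the drain, because IMP-27 producers can look much the same. In that case I will repeat the assay with imipenem and imipenem-relebactam disks beside known serine and metalloenzyme controls. Recovery with relebactam, while the metalloenzyme control stays unchanged, supports a serine enzyme. Anything unresolved goes for sequencing before I withdraw the alert.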